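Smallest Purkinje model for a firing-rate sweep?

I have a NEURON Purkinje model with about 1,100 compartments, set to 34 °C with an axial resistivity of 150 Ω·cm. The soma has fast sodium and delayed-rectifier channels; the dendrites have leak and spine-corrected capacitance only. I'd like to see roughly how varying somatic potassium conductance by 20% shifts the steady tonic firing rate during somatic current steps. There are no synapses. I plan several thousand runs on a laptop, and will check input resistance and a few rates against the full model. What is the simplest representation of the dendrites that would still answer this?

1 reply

It depends on what your dendrites still do to the soma. With no synapses, you have no input locations to preserve, and with no dendritic calcium or potassium channels, there are no local spikes to lose. That removes the need for the branching pattern. The spine correction is no obstacle either, provided you carry it into the reduced membrane once.

Steady leak is also easy, since a single compartment can be tuned to the right input resistance. It is tempting to add all the dendritic capacitance to that compartment and stop, given that you only want steady rates.

The trouble is that steady firing is made of fast events. At 150 Ω·cm, a dendrite 3 µm across has a length constant of only around 100 µm at a kilohertz. A brief spike at 34 °C therefore charges mainly the proximal membrane, while much more of the tree participates between spikes. Purkinje dendrites hold many times the somatic capacitance, so lumping them forces your sodium and potassium channels to move all that charge immediately. Spikes may shrink or fail, changing delayed-rectifier activation and the afterhyperpolarization, which are exactly how potassium conductance affects rate. Discarding the capacitance instead loses the slow charging and the current returning from the dendrites.

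So you need some axial resistance between the soma and most of that load. One dendritic compartment provides this and might suffice, but its single coupling resistance must represent both the nearby trunk and the remote branchlets. A second separates those at negligible cost.

I'd use three compartments: your unchanged soma, a small proximal dendrite and a large distal one. Preserve total leak and capacitance, and fit their split and the two couplings to the full model's passive response to a brief somatic pulse. Place your planned rate checks at both potassium extremes, at low and high current, because matching baseline rates can conceal the wrong sensitivity. I'm fairly confident that will do for rough shifts.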